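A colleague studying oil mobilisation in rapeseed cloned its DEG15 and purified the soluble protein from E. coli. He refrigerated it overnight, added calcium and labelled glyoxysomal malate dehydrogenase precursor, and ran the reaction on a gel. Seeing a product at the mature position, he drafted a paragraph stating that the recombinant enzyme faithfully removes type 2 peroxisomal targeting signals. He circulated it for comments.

The draft claims more than this substrate can show. Its cleavage site is unusually vulnerable, so an unrelated protease or nonspecifically acting DEG15 could give an identical gel. Adding a dead-enzyme lane would identify the protease without proving faithful recognition. The essential revision is to demonstrate maturation of both thiolase and glyoxysomal citrate synthase.

He should make those precursors by radiolabelled translation and clear them for 20 minutes at 50,000 × g. The original substrate can stay as an indicator of proteolysis. The enzyme should be newly purified and checked by electrophoresis, because breakdown increases during a night at 4°C and returns after gel filtration.

Each reaction takes 10 µL of substrate and 10 µL of enzyme. One set receives 2 mM calcium with calmodulin and another 2.5 mM EDTA/EGTA, with three-hour and overnight incubations at 30°C. Buffer-only reactions, inactive enzyme and mature standards belong alongside them. A separate 30°C incubation with 0.13% β-casein, sampled at the start and at 4 and 24 hours, will expose general protease activity.

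The claim stands only if both new substrates give discrete mature products that the negative controls lack. Suppression by chelators would reinforce it.

He should anticipate failure even with calcium and calmodulin, since soluble protein may still be incompletely folded. The fallback is to express his gene and any variants, with their peroxisomal targeting signal, in a deg15 knockout plant beside a full-length control. Immunoblots should then resolve precursor and mature forms of thiolase and malate dehydrogenase, which is a valid reporter inside the plant. Any variant that fails must be shown to accumulate as protein, as transcripts are insufficient.

Finally, these conditions are unproven for native processing, and the evidence comes from a single bacterial system without a working recombinant standard. Rapeseed enzyme may differ. Plant-derived dimer would let him verify his substrates and set thresholds.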